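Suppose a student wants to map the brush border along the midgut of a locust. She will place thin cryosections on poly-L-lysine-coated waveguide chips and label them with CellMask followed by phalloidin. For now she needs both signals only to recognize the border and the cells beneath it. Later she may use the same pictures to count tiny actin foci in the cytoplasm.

**Is her staining suitable for mapping the border?**

Yes, co-staining is fine for recognizing structures that large. She should include each stain alone and inspect the bare chip. In Tokuyasu sections of mammalian tissue on such chips, this pair can produce dense bright surface spots in the actin channel, so they are a risk in locust gut too.

**Why can she not simply count foci in those pictures?**

Any such spots could pass for foci. Phalloidin alone does not give them, and their mechanism is unknown. They occur with both Atto565 and Atto647N phalloidin, so switching between these would not protect her.

**What should she do before counting?**

She should stain neighboring sections in separate wells with phalloidin, CellMask and both. She should then image every channel at identical settings, on and off tissue, at low and high magnification. If no spots appear, she can use co-stained images, and if they need both stains and stay off tissue, she can mask them. If they overlap tissue, or she cannot check, she should count in sections without CellMask.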